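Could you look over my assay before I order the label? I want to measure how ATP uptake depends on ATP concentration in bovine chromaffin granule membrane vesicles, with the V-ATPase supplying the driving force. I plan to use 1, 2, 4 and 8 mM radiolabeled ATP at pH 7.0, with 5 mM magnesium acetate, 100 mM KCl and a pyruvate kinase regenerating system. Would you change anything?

Change the chloride first. Under these conditions, ATP uptake nearly vanishes above about 50 mM chloride. Lost membrane potential does not explain this, since most of the potential signal remains.

Simply choosing one lower concentration is not enough. At fixed total magnesium, the chloride optimum rises almost linearly with ATP, so your curve would mix substrate dependence with distance from that optimum. For 1, 2, 4 and 8 mM ATP, use roughly 5, 7, 11 and 20 mM KCl, respectively, and keep magnesium acetate at 5 mM.

Next, drop pyruvate kinase, because its substrate, phosphoenolpyruvate, halves uptake at only about 20 µM. Put 0.5 mM creatine phosphate and 10 units of creatine kinase in each 0.5 ml assay instead.

Even out the salt with potassium acetate or gluconate, up to 0.1 M. Leave out sulfate and phosphate, as either costs you half the uptake at around 3 mM.

Run each ATP level with its own KCl, subtract a matched blank containing 1 µM concanamycin B, and report the chloride beside every point.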